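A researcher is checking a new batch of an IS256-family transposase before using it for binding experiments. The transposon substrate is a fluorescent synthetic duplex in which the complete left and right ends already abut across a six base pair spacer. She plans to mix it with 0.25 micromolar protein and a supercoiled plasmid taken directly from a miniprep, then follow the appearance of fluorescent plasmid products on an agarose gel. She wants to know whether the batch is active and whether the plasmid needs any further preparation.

The plasmid can be used as it is. Supercoiling becomes a concern when a copy-out/paste-in transposase must join the two ends of a donor to make a Figure-eight intermediate. At that step, supercoiled donor can hide an active enzyme, and the plasmid should be cut in the backbone before protein is added.

In this assay, the ends are already joined in the synthetic duplex. The plasmid serves only as the target, and the reaction being measured is integration. Supercoiled DNA is the usual substrate for that step, and linearizing it could weaken the signal.

The researcher should therefore follow her plan. She combines the duplex, protein and uncut plasmid in reaction buffer containing divalent metal, removes samples at several times, and stops them with EDTA. After removing the protein, she runs them beside a control that received no transposase. Fluorescence that accumulates in plasmid-sized products only when enzyme is present shows that the batch can integrate. Her submicromolar concentration is a sensible starting point, since much higher concentrations can cause aggregation.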